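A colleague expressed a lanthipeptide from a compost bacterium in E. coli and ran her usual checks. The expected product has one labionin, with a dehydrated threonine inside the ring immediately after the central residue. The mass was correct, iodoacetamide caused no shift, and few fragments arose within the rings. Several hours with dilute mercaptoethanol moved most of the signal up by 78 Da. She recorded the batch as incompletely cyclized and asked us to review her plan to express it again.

Most people would first try more synthetase or a longer induction, assuming that the adduct marks leftover dehydroalanine. That could waste a good batch. Although dehydrobutyrine (Dhb) barely reacts in a linear chain, labionin formation can strongly activate it at this position despite the neighboring quaternary carbon. Fully cyclized material can therefore become mostly adduct within five hours.

She should first hydrolyze and derivatize some untreated peptide, then use LC-MS to distinguish labionin from lanthionine. Her intact mass and iodoacetamide results cannot make that distinction. Next, she should incubate 10 µM peptide with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C, measuring adduct/(adduct + unreacted) at one and five hours. A linear version, with alanines replacing the ring-forming residues and its threonine confirmed as dehydrated, should run alongside.

If labionin is verified and one adduct keeps growing while the control stays unlabeled, the labeling gives no reason to repeat the expression. Evidence for this activation is limited to one scaffold, which makes her own control worth running.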